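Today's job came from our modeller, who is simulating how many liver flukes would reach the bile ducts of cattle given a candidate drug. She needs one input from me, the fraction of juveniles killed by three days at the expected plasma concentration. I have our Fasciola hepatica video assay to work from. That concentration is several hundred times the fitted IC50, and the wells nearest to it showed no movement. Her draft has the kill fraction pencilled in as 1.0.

I can't support that 1.0, and every predicted burden would inherit it. Our videos measure movement, and a wholly motionless juvenile can still be alive days later, even around a thousand times the IC50. The large margin therefore says nothing reliable about deaths. I'll reply, "Motility fully inhibited; kill fraction not determined," without offering a guess. Then I'll repeat the exposure at her concentration and finish with fluorescein diacetate and propidium iodide, including live and killed controls. The number staining only red, divided by the number examined, gives her an in vitro kill fraction.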